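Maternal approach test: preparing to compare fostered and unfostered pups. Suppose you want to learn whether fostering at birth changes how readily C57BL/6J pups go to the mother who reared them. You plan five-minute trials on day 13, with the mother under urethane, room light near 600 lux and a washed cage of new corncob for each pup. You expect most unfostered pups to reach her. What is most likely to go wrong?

Likely symptom: Even control pups stay at the start. In bench experience, most pups this age freeze when the bedding is entirely clean.

Cause: The reason is unknown, and stillness alone does not show poor attachment.

Remedy: Combine 30 cc of soiled bedding from the rearing cage with 100 cc of clean corncob, renewing it for every pup. Expect around nine in ten normally reared pups to approach. The recipe is serviceable, although its superiority has not been established side by side. Use it from the first trial, and record immobility as a separate outcome.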